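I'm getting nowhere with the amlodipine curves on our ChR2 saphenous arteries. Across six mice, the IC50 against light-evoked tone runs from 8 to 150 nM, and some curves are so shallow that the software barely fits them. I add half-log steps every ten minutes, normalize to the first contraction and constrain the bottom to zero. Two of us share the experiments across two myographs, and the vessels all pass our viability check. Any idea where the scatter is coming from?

My best bet is that ten minutes is too short. Amlodipine can take an hour or more to equilibrate at low concentrations, so each dose is still taking effect when you add the next, and small timing differences shift the IC50. The shallow curves also make me suspect too much light. I'd work through the causes in this order.

1. Test equilibration by giving a single 10 nM dose and stimulating every five minutes for 90 minutes. If inhibition keeps deepening after ten minutes, use the time to plateau as your incubation, with one or two concentrations per segment. Washout is too slow to reuse vessels.

2. One or both rigs may be too bright. Strong light seems to admit enough calcium through ChR2 itself to bypass L-type block. Amlodipine also blocks more strongly in depolarized muscle, so irradiance and ChR2 expression can change its potency. Measure power at the vessel position, clamp the light guides, and run light-response curves on each rig with and without 1 µM nifedipine. Work where it removes at least 95% of the response, even if force is modest. In aorta that's below about 0.1 mW/mm², but saphenous may differ.

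3. Forcing the bottom to zero flattens the fit and inflates the IC50 if some tone doesn't depend on L-type channels. Finish each run with 1 to 3 µM nifedipine, protected from room light, to measure the real floor. If much tone survives, dim the stimulus.

4. The light response may be running down, which looks like inhibition when you normalize to the first contraction. Get three responses within about 10% of each other, use their mean as baseline, and correct against a parallel vehicle segment.

5. You may be handling the drug or vessels differently. Share one stock, make fresh dilutions, match your resting tension procedure, and clean the baths with ethanol, since amlodipine carries over.

Before using another mouse, refit the curves that reach a plateau with the bottom free, and plot log IC50 and the floor by operator and rig. Then run the single-dose test beside a vehicle control, which checks equilibration and rundown in one afternoon, and use spare segments for the light curves.

If the scatter persists, repeat against 60 mM KCl. Tight curves there point to light delivery or ChR2 expression, while scattered ones point back to drug handling.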